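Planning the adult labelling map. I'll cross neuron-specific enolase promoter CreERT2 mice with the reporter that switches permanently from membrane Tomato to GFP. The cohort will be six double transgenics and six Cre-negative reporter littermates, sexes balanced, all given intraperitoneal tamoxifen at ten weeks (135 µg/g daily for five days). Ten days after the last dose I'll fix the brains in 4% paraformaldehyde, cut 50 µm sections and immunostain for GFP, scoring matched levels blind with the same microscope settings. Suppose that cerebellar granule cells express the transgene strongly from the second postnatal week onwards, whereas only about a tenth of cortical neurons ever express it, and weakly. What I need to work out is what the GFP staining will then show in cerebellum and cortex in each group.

GFP requires Cre-mediated excision, after which the reporter's own promoter drives it. Transgene strength therefore sets the chance that a cell switches, rather than its final brightness. Five doses at 135 µg/g should switch most strongly expressing cells and only some weak ones, and ten days is enough for GFP to accumulate.

Could some cells switch before tamoxifen? CreERT2 can leak, and granule cells will have had about eight weeks of strong expression in which to collect permanent label. However, these are the same cells that tamoxifen should switch anyway, so leak would hardly alter the final map. It would matter if I wanted to date recombination to the injections, which would require vehicle-treated double transgenics, since Cre-negative mice cannot reveal it. Here I am only asking where the label ends up.

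In the six double transgenics, the cerebellum should show dense GFP, outlining granule cell bodies in the granular layer and filling the molecular layer through their parallel fibres. The cortex should show scattered, clearly labelled neurons with their processes, at most about a tenth of neurons and probably fewer, against a Tomato-positive background. The six Cre-negative littermates should retain membrane Tomato, with no specific GFP staining in either cerebellum or cortex.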